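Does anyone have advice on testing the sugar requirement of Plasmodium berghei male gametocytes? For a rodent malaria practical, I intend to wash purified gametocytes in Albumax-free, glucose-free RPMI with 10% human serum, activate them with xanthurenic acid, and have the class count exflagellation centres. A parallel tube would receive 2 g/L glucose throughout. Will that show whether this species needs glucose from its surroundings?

**Best answer:** Your serum would put an estimated 500 µM glucose into the tube meant to have none. In P. falciparum NF54, which responds half-maximally near 100 µM, that gives full exflagellation. Dropping serum entirely makes NF54 counts erratic in Albumax-free medium, even with abundant sugar. At 0.1% serum, contributing about 5 µM glucose, NF54 responds fully with added glucose and not at all without it. P. berghei may behave similarly.

Before the class, add 10 µL serum per 10 mL to all wash and activation media. Run both tubes beside a sample of the same preparation given glucose and 10% serum. Count actual exflagellation centres, since rounding up does not show that a male can finish the process.

You need the glucose tube to equal that reference and the other tube to show no centres. If either condition fails, test serum levels from 10% down to zero, with and without glucose, in three or more independent preparations. Give the students 0.1% if it passes, and otherwise a level that meets both conditions.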